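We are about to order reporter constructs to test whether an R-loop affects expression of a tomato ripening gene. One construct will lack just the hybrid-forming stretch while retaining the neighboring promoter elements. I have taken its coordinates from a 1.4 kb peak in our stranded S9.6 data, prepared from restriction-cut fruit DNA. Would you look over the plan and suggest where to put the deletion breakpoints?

Hold the order. That peak probably ends at restriction sites, so deleting it could remove promoter sequence outside the hybrid.

First remap with an overnight, 37 °C digest containing 5 U of mung bean nuclease per 100 µl. Hybrids mostly survive, while the displaced strand is destroyed and the junctions are cut. Avoid swapping in S1, because its less faithful maps and offset boundaries could misdirect your deletion. After cleanup, shearing and stranded S9.6 sequencing, confirm that the peak persists on the same strand. Then place breakpoints at the read-start pileups, remembering that individual cells vary.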